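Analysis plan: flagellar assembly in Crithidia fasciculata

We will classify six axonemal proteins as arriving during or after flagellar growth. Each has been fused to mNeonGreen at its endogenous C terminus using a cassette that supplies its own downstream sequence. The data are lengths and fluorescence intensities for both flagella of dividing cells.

Equal brightness alone will not earn an "early" classification. In Trypanosoma brucei, C-terminal tagging can erase old-flagellum enrichment despite correct localisation, possibly through 3′ UTR replacement or disturbed interactions. That evidence is narrow, so we will test its relevance here.

Each protein will also receive an N-terminal mNeonGreen tag in a separate line retaining its native 3′ UTR. We will plot new-to-old ratios of background-subtracted intensity per micrometre against new flagellum length. "Early" requires ratios near one for both constructs. Discordant proteins will remain unclassified pending antibody staining of wild-type cells.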